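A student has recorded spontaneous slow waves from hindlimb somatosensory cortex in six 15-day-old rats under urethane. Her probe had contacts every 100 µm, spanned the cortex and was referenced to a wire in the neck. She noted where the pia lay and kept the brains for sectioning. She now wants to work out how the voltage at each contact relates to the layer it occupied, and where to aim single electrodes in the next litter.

One would normally take the adult reversal, about 400 µm down in layers II–III, and perhaps reduce it for a smaller brain. That treats an electrical feature as an anatomical one, and here it lands roughly 350–500 µm too shallow even before scaling.

To see why, start with the currents. Excitation draws positive charge into neurons, creating an extracellular sink, and the charge returns elsewhere as a source. For laterally uniform activity and constant conductivity σ, conservation of current gives C(z) = −σ d²V/dz², where C is current source density and z is depth. Voltage tends to be negative near sinks and positive near sources, crossing zero between them. Moving the sink therefore moves the reversal, even if no layer boundary moves.

At days 14–16, layer thickness is nearly adult, but middle-layer synaptic currents are immature. A layer VI sink dominates, and its return currents make the upper layers positive. Waves consequently reverse gradually around 750–900 µm, in layers IV–V, and are most negative in layer VI. Later, strong middle-layer sinks lift the reversal and shift the largest negativity to layer V.

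The procedure follows from this picture.

1. Keep the distant reference, because subtracting a nearby signal shifts the zero crossing.
2. Align to the pia, filter at 0.5–3 Hz and compute P(z) = mean[V(z,t)²].
3. Since squaring discards sign, confirm opposite polarities around the trough in P.
4. Take the median trough depth and its spread across rats.
5. Since area scales as length squared, divide histological track depths by √(area after processing / area before), then assign layers.
6. If a profile is unclear, approximate C by −σ[V(z+h) − 2V(z) + V(z−h)]/h², with h = 100 µm, and look for deep sinks.

Provisional targets are 200 µm for positive waves and 1,500–1,600 µm for negative ones. These are anatomical estimates, and the juvenile evidence is limited, so her own profiles should settle the choice.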